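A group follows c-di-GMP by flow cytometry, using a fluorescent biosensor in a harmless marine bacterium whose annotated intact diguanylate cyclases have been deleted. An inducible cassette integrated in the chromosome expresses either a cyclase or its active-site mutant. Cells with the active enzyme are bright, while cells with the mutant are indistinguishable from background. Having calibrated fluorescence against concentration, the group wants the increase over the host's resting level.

Let B be the host's resting concentration. It need not be zero, because sources such as pseudogenes with catalytic domains beyond premature stops can survive the deletions. Let P be the change caused by expressing dead protein, and C the further change when that protein is active. The calibrated readings are then:

Mutant = B + P

Active = B + P + C

Their difference gives C, whereas the desired increase is P + C. Dark mutant cells cannot distinguish a tiny B from a near-wild-type B cancelled by negative P. A third measurement is needed, from cells with an empty cassette at the same site:

Empty = B

Hence Active − Empty gives the increase, and Mutant − Empty gives P. If only the mutant falls below the detection limit L, its fold reduction is at least B/L.

Run all three beside wild type with the empty cassette, matching inducer, antibiotics and growth phase. Evidence for negative P is sparse and varies among labs, so measure it in this host and confirm by LC-MS/MS across times and conditions.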